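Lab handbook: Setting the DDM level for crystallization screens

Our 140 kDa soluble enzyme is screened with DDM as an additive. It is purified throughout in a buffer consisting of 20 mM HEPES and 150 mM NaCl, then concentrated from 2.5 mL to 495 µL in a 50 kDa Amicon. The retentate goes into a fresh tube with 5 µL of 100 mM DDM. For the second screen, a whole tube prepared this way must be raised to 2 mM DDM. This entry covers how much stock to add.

Ordinary dilution arithmetic is sufficient for this preparation.

1. Confirm when the detergent went in. Detergent present during a spin may accumulate or escape, and micelle mass compared with the cutoff does not tell you which. Dilute DDM passes essentially freely through 50 kDa polyethersulfone but builds up in 50 kDa regenerated cellulose and 30 kDa polyethersulfone. Such samples need a retention estimate matched to the device and starting concentration. Our enzyme is spun in HEPES and salt alone, and DDM is added afterward, so no such estimate is needed.

2. Calculate the amount present from what was pipetted. Adding 5 µL of 100 mM stock supplies 0.50 µmol, which gives 1.0 mM in 500 µL. Do not multiply by the fold concentration, because the DDM took no part in that step.

3. Treat this as the total detergent. Any DDM that binds to the enzyme comes out of the same 0.50 µmol, so adding a separate allowance for bound detergent would count it twice.

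4. Calculate the addition as follows: stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration). Subtracting the target in the denominator allows for the volume of the stock itself. With concentrations in mM, volumes in mL and amounts in µmol, this is (2 × 0.500 − 0.50) / (100 − 2) = 0.0051 mL.

5. Add 5.1 µL of stock and mix gently, since foaming can damage the protein and makes pipetting inaccurate.

6. Check the balance. The tube now holds 1.01 µmol in 505.1 µL, which is 2.0 mM. A detergent assay is unnecessary unless the stock or the pipetting is in doubt.

7. Record both additions and set up the screen. The record lets the next user recover the detergent content by the same simple sum.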